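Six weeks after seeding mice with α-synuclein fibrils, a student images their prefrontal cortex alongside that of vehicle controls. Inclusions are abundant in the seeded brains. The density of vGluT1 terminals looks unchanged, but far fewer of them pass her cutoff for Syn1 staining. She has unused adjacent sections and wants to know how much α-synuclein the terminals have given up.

**Are the negative terminals necessarily empty?**

No. Aggregation may shield Syn1's epitope, residues 91–99, and even moderate fading can push many terminals under a cutoff.

**What should she do next?**

She should label adjacent sections from both groups with a C-terminal antibody. Using animal averages, she should calculate each antibody's intensity loss as 100 × (1 − seeded / control).

**How should she interpret the comparison?**

Fading with both supports depletion. She should emphasize both intensity estimates, since positive counts can disagree far more. Loss unique to Syn1 suggests masking without proving it.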